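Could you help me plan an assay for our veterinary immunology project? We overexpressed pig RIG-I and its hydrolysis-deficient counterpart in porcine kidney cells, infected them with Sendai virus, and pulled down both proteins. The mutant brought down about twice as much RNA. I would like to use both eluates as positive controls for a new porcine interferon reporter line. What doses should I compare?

Base your positive control on wild-type RNA, and plan for the mutant eluate to read near background. Doubling its dose is unlikely to compensate, because RIG-I that cannot release abundant host RNA apparently captures little viral RNA.

This expectation comes from human RIG-I, so check it in pig cells. In 24-well plates, compare 250 ng of mutant RNA with wild-type dilutions from 250 ng downward, subtracting an irrelevant-protein pulldown's signal. Multiply relative activity per mass by relative RNA yield per protein. A product far below one indicates loss beyond dilution.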